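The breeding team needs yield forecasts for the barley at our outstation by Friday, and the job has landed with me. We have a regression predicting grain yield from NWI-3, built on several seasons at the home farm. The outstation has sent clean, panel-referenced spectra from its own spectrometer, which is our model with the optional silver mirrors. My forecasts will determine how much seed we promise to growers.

My regression assumes the home instrument's scale. Different mirrors can offset the 970 nm index even after panel referencing, shifting every forecast by that offset times the regression slope. There is no dependable published correction.

So I will drive our unit over and scan lush through droughted plots with both at once, using identical geometry, panel, and smoothing. I will add the mean home-minus-outstation difference to their indices, switching to Deming regression if it changes across the range. After confirming agreement on withheld plots, I can forecast, widening the intervals for calibration error.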